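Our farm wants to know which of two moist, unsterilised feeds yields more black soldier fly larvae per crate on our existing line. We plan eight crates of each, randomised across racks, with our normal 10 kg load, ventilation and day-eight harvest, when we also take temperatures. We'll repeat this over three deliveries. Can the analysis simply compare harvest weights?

**Best answer:** Rack position is the usual objection, and your randomisation answers it.

You are also observing only at the end, when brief early differences may have vanished. Immunologists who trap a cytokine inside cells too late can likewise mistake a short response for none. Feeds self-heat at different times, so crates over 20 °C apart mid-run can finish alike, and crediting nutrition would require core temperatures throughout.

But hidden heating misleads only if you need to know why a feed wins. You want yield from your own line at its normal load, and any heating there belongs in the result. So yes, compare harvest weight per crate, with delivery as a block, and report which feed yields more under your production conditions.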